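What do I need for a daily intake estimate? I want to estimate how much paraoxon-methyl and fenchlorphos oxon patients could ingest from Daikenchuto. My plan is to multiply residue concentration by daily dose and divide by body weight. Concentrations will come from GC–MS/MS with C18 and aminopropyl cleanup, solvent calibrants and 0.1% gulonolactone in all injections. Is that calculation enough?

The solvent calibrants stand out: with that preparation, both oxons read around half their actual level, which would halve your intakes too. Have the laboratory compare finished blank extract and solvent, spiked at the limit with protectant, using alternating triplicates after normal standing. If the background-subtracted extract signal is under 70% of solvent, try standard addition or matrix-matched calibrants, aged like the samples. Neither is guaranteed, so ask for independent pre-extraction spikes across the range showing 70–120% recovery and at most 20% relative standard deviation. Calculate intake from those verified concentrations.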